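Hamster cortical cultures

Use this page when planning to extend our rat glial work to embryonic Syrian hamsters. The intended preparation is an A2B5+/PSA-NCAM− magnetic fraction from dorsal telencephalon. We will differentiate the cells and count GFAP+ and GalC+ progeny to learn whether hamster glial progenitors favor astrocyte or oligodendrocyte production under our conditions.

1. Stain a freshly sorted aliquot for βIII-tubulin. In embryonic rat dorsal telencephalon, this sort yields mostly neurons because some of them carry A2B5. That is established in rat, so regard hamster purity as unknown until stained.

2. Unless neurons are rare, grow the remainder for seven days on fibronectin/laminin, passaging twice. Use DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF. These conditions reduce rat neurons to undetectable levels and are the first thing to try in hamster.

3. Save PDGF-AA for differentiation. Substituting it for bFGF preserves the neurons in rat cultures.

4. Restain on day seven, because remaining neurons would distort the glial percentages. Look for loss of βIII-tubulin with retention of A2B5, nestin and Sox2. Try an additional passage if neurons persist.

5. Once the cells show that profile, replate in bFGF for two days. Differentiate parallel wells for six days in either 2% FBS or 1 ng/mL PDGF-AA with 49 nM T3 and 45 nM T4, then count GFAP+ and GalC+ cells, respectively.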